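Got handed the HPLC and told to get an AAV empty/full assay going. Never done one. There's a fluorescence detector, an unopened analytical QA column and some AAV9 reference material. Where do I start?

Begin by getting your AAV9 reference to bind, since this serotype sticks weakly. Condition the column as directed, using 20 mM bis-tris propane, pH 9.5, with 2 mM MgCl2 to aid resolution, as buffer A, and A plus 200 mM NaCl as B.

Dilute to below 2 mS/cm, inject about 1e10 to 1e11 capsids, and run 0 to 100% B over 40 column volumes, followed by a 1 M salt wash. Set excitation to 280 nm and emission to 350 nm. Empties usually elute first, which an empty standard will confirm. If everything flows through, dilute further or raise the pH slightly.

Once the peaks separate, check repeatability, carryover and linearity. Integrate any peak after the fulls separately, since it can contain both empty and full capsids with exposed VP1 N termini. Calibrate with known empty/full mixtures, verified by mass photometry or analytical ultracentrifugation, because fluorescence area only approximates capsid proportions.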